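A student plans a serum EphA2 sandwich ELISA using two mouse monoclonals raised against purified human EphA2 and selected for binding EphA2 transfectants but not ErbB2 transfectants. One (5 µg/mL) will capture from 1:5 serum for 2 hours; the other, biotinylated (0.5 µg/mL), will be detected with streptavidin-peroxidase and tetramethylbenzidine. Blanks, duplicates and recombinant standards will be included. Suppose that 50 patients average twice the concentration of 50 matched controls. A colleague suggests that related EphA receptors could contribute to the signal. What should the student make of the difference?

I'll start with what reaches the tube. Serum EphA2 is probably mostly shed ectodomain, perhaps with some on vesicles, and related EphA receptors could circulate alongside it. Selection against ErbB2 transfectants doesn't exclude binding to those relatives, so the colleague's question is reasonable.

But what would a relative have to do to reach the final number? It must bind the capture antibody from diluted serum, stay through the washes, and then bind and retain the second monoclonal. If only the detector recognises it, it has already been washed away. If only the capture antibody does, it stays dark, and is unlikely to be abundant enough to crowd out EphA2. EphA ectodomains share very roughly half their residues, so one shared epitope is plausible, but two that both bind well are much less likely. To explain the whole difference, the relative would also have to rise in patients by enough to equal the entire control signal. I think that is unlikely.

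What else could survive the same route? Human anti-mouse antibodies or rheumatoid factor could bridge the two mouse monoclonals, and buffer blanks wouldn't show it. This usually affects a minority of sera, so it would need to be concentrated among the patients to double their mean. Nothing given suggests that, although I would reconsider if they had rheumatoid disease or had received mouse antibodies, or if a few extreme values drove the average. Retesting high samples with excess mouse IgG would check it.

I would read the result as roughly twice as much circulating EphA2 in the patients, measured as forms carrying both epitopes. Cross-reactivity is unlikely to account for it, and running recombinant EphA relatives through the complete sandwich would document specificity without being a reason to set the finding aside. The difference alone doesn't tell me whether expression, shedding or clearance has changed.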